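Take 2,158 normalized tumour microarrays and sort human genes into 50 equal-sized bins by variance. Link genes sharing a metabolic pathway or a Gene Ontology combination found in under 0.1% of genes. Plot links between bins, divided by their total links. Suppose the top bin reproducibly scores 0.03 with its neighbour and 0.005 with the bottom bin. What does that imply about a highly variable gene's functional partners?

The obvious reading is that a highly variable gene tends to have highly variable functional partners. The top bin's normalized linkage to its neighbour is six times its linkage to the least variable bin, and we defined those links from pathways and annotations, without using the tumour expression values.

Could the network's wiring produce this pattern by itself? Pathways form densely connected groups, and some genes have many more partners than others. However, a dense group only brightens a particular part of our plot if its members have similar variances. If we shuffled genes among the nodes, every hub and cluster would survive, but their links would scatter across all 50 bins. With roughly 20,000 genes, each bin holds about 400, so we would expect a broadly flat plot with some noise and no preference for adjacent bins. The 0.1% cutoff also limits each Gene Ontology group to roughly 20 genes, preventing a broad category from dominating.

For connectivity to explain the contrast, the bins themselves would need very unequal numbers of links. If we divide by the two bins' summed links, random pairing among equally connected bins gives about 0.01. To reach our scores with random pairing, the top two bins would each need roughly three times the average number of links, and the bottom bin about a quarter of it. That is an elevenfold gap between averages over hundreds of genes, far more than the chance placement of hubs should supply.

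The straightforward reading therefore holds. A highly variable gene's functional partners are enriched for other highly variable genes and depleted of the most stable ones. This is a tendency across many genes, and it indicates that expression variability in these tumours is partly a shared property of pathways and functional groups.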